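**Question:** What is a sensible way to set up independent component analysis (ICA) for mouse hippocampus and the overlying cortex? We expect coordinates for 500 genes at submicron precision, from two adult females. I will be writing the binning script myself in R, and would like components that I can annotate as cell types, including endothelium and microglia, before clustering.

**Best answer:** Precise coordinates let you divide a fixed supply of counts as finely as you please, before a step that depends on correlations. Each subdivision leaves less in a sample from which to tell what goes with what. Eventually an abundant variable can stand out as a source in its own right, probably because its partners are too seldom recorded beside it.

With brain panels of a few hundred genes, this can become a problem when bins shrink to about the diameter of a cell. Many components then describe just one gene, leaving you little to annotate and poorer clusters. They can even look reassuring, since one plentiful transcript can give a stable component and an almost empty bin looks pure.

So make width a parameter in your script, with 40 µm as the default. That figure comes from how brain panels of a few hundred genes behave: the bins contain mixtures, but ICA still pulls out endothelium and microglia as sets of genes. Loop over 10, 20, 30, 40, 60 and 90 µm with about 100 components. Within each component, calculate z = (loading − mean loading) / standard deviation of loadings, and call genes with |z| ≥ 3 contributors. Don't pick the width with the highest kurtosis, which climbs as bins shrink. Plot the fraction of components having a lone contributor, and take a width well above its steep rise that still distinguishes the hippocampal structures you need.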